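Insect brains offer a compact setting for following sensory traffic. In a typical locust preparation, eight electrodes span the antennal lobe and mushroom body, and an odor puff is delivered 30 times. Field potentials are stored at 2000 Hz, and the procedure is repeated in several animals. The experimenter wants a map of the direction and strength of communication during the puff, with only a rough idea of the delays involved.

The General Linear Kalman Filter provides such maps by tracking a changing autoregressive model. The decisive choice is when to combine repetitions. Combining them within one fit makes the filter responsive but noisy, and with dense sampling and ordinary constants, spurious links may rival the true source. Even a closely fitting model can therefore describe the wrong circuit.

Instead, estimate each puff separately. Begin with both adaptation constants between 0.02 and 0.05, and multiply the longest plausible delay by the sampling rate Fs to obtain the order. An allowance of 10 ms requires 20 lags. From the coefficients, construct A(f,t) = I − Σ_r A_r(t)exp(−2πifr/Fs). The squared partial directed coherence from j to k is |A_kj|²/Σ_m|A_km|². Only then average over puffs and the frequencies of interest. The price is delayed peaks.

These defaults come from a narrow evidence base and need checking in insects. Verify that the antennal lobe leads in summed outflow, bootstrap its margin across animals, and see whether the map survives modest changes in order and constants.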